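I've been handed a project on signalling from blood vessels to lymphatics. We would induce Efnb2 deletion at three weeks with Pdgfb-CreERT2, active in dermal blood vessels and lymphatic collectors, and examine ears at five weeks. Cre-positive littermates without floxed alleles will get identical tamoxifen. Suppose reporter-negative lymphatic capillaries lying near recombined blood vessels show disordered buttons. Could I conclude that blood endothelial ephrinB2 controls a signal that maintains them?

Toxicity from Cre or tamoxifen is the obvious objection, but the controls receive both. What bothers me is that the responding cells have two links to mutant tissue: they lie beside one vessel and empty into another. A defect in untargeted cells suggests outside influence without identifying its source, and losing an outlet could do harm with no special signal involved.

These capillaries empty into collectors that also lose Efnb2. Blood vessels run throughout the dermis, so being near one says very little. I could end up hunting for a blood-derived factor that doesn't exist.

Indeed, I should expect this result. On this schedule collector junctions break down and spared capillary buttons become disorganized without any further challenge, while dermal blood vessel junctions stay normal. The probable explanation is poor drainage through the collectors. That hasn't been measured, and normal blood vessel junctions don't exclude a signal, but the images could not support my proposed conclusion.

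I'll score collectors in the same ears as linear, thick or reticular, jagged, or discontinuous, and compare the fractions per mouse. I'll add earlier harvests and tracer injections, which should reveal collector damage first and impaired drainage if the outlet is to blame. Before claiming anything about blood vessels, I'll need disordered buttons after a deletion confined to blood endothelium, with collectors shown to be unrecombined and healthy.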